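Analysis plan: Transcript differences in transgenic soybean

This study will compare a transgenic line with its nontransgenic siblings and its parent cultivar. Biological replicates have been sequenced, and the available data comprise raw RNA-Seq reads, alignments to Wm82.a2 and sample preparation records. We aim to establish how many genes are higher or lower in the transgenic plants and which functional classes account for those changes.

Our priority is to separate ribosomal DNA (rDNA) models from other genes before interpretation. The annotation contains dozens, and unequal rRNA content can carry them through significance, fold-change, abundance and isoform filters as a block. They may form a quarter to a third of the hits in one direction. Fractional assignment of multimapping reads would leave the underlying difference intact.

1. We will identify rDNA models by aligning transcripts to nuclear and organellar rRNAs, beginning at 90% identity over 100 bases and examining borderline alignments. Protein descriptions are unreliable for this purpose.

2. For every library, we will compute f = rRNA-matching reads / total reads, with no read counted twice, and plot it by genotype and extraction batch. After scaling to mRNA, rDNA models should share a fold change near the between-group ratio of f/(1−f).

3. We will exclude these models before normalization and testing, retaining one entry per locus. RPKM will equal 10^9 × count / (length in bases × mapped non-rRNA reads). Hits will require adjusted P ≤0.05, at least a twofold change and a mean of at least 5 RPKM in the higher group.

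4. Ribosomal protein genes will remain as a distinct category, since their mRNAs need not follow rRNA.

5. Each comparison will be tabulated as higher and lower counts, including and excluding rDNA models. Functional percentages will use the cleaned lists.

6. We will plot surviving hits against f within each genotype. Any that follow it will be examined as overlooked rDNA or preparation effects.

These precautions rest on narrow evidence and have not been benchmarked, so step 5 will measure their importance here. Little should change if f is low and even. Because both comparisons use the same transgenic libraries, their agreement cannot exclude carryover. Any proposed biological change in rRNA will be assayed independently on unselected RNA.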